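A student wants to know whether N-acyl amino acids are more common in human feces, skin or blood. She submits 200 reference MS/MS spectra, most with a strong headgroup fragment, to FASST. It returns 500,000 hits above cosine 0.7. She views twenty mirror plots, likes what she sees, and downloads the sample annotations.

**Can she start counting?**

No. The search scored simplified spectra, which can hide contradictory peaks. With shared fragments dominating, most hits might fail, and twenty plots cannot remove them.

**What should she do first?**

She should retrieve every hit's raw spectrum, pair peaks one-to-one within 0.02 Da, and recompute Σ(aᵢbᵢ)/√(Σa² × Σb²) from consistently scaled intensities. The numerator takes paired peaks, and the denominator takes all peaks.

**Which hits then count?**

Those still above 0.7, with at least three matched ions as a starting rule, count as putative matches.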